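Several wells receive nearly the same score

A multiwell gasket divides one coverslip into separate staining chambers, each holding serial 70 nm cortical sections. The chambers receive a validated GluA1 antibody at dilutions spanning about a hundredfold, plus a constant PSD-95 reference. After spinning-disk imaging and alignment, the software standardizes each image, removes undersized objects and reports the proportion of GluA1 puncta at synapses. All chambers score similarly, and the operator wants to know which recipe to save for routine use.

Save the recipe that preserves the number of synapses detected per unit volume. Similar scores are expected with this processing, since weaker staining removes puncta from synapses and from elsewhere in similar proportions. The weakest chamber may reveal only a half to an eighth as many synapses as the strongest.

1. Export the synapse counts, using one visually checked probability cutoff for all chambers. A reasonable starting value is 0.9.
2. Divide each count by its tissue volume, which is area in µm² × number of sections × 0.07 µm.
3. Select the last dilution before density declines. Accept a lower density only if the synaptic proportion improves considerably. If density is also constant, use the most economical recipe.
4. Investigate nonspecific binding if excitatory density in rodent neocortex greatly exceeds 1 per µm³.

Keep the proportion for ranking different GluA1 antibodies. Its insensitivity to dilution has little replication behind it and may fail with poor antibodies, fixed intensity thresholds or greater dilution. Restain before trusting a small peak.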